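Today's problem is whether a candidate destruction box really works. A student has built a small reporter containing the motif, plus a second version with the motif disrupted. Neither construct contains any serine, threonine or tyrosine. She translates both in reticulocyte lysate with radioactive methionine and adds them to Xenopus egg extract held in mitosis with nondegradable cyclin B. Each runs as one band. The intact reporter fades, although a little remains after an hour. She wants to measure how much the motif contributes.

You might remember that reticulocyte lysate contains kinases. They cause trouble when they phosphorylate a substrate during translation and help it reach a hyperphosphorylated form that escapes destruction in the extract. When that is possible, we treat a parallel portion with phosphatase beads, remove them on a spin column, and compare.

But look at what these reporters are made of. They have none of the residues those kinases modify. They cannot arrive with that head start, and a phosphatase would have nothing to take off them. She can add her translations directly.

Here is how she should do it. First, she makes both reporters with the same lot of lysate and checks on a gel that they are full length. She matches their radioactivity, diluting with blank lysate if necessary, so each reaction receives the same amount of lysate.

Next, she mixes 2 µL of each with 18 µL of the same extract at 25°C, keeping calcium and EGTA constant. Alongside these she sets up interphase reactions and mitotic reactions containing proteasome inhibitor. Those tell her whether any loss needs the mitotic state and the proteasome.

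She takes 2 µL into sample buffer at once, and again at 10, 20, 30, 45 and 60 minutes. After running the gel, she images it without saturating the signal, subtracts background, and divides each band by its own time-zero value.

Then she plots the two curves and compares both their initial rates and their final levels. She repeats the whole experiment in independent extracts, because their activity varies, and always compares the pair within an extract.

If the intact reporter disappears while the disrupted one persists, and both controls stabilize it, the motif is doing the job. And the little that remains at an hour? She reports it as measured. It gives her no reason to dephosphorylate anything.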